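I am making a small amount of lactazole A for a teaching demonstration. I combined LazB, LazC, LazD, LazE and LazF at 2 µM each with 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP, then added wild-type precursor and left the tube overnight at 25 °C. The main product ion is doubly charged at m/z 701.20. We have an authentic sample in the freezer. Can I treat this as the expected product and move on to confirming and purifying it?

Yes. That ion fits lactazole A, which is what your reaction should make.

Products that are off by one water dominate when the enzymes are added in stages. If azoles go in first and dehydration finishes without LazC, all five free serines react, giving mainly Dha4-lactazole at m/z 692.20, 18 Da light. If dehydratase and LazC are added together after the azoles, the main product is 18 Da heavy. Your precursor met every enzyme at once, so neither case applies and there is no reason to change the protocol.

Go ahead with the ordinary identification.

1. Run your sample and the authentic material on the same gradient, and compare retention times and MS/MS fragments.
2. In the file you already have, extract 701.20 with a 0.1 m/z window. Include 692.20 and 710.21 in the routine purity check, expecting traces at most.
3. Look at the leader amide and any remaining precursor to judge conversion.

If the standard matches, collect the peak and use it for your demonstration.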